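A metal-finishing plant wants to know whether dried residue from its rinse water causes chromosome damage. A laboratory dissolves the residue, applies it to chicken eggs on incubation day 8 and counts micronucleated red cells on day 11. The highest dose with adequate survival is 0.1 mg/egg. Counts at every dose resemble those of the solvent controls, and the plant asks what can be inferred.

The telling detail is that survival ends the series far below 1 mg/egg.

As a simple model, let the expected count at dose d be b + kd, where b is background and k is potency. Scoring requires living embryos, so d cannot exceed the limit L that leaves 40% viable. The largest observable excess is therefore kL. If detection needs an excess T, every genotoxin with kL < T looks negative. Repeating the same doses leaves kL unchanged.

The remedy is to raise L. Application on day 9 can multiply it by roughly two to ten, potentially carrying kL past T. Repeated daily dosing raises the total too, but without a demonstrated detection gain.

It follows that L must be measured again. Range-find with one day-9 dose, extending past 1 mg/egg if soluble. Test at least three doses up to the new L with solvent and positive controls. On day 11, score 1,000 erythrocytes from each of six survivors per group, seeking a dose-dependent or reproducible increase beyond the historical range.

The gain is sparsely documented, so verify it from this residue's survival curve.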